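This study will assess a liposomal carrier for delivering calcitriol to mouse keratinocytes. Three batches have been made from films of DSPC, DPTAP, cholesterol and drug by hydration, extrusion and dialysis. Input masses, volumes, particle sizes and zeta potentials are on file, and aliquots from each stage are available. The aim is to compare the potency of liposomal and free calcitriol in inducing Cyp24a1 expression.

A curve plotted against nominal dose could make liposomal calcitriol look about fifty times less potent than it is. DSPC vesicles containing cholesterol are expected to lose all but about 2% of the drug during processing, while their size and charge look normal.

We will therefore quantify calcitriol and lipid by reversed-phase chromatography before treating cells. Percent retention will be 100 × (concentration × volume after dialysis) / (concentration × volume before extrusion). Low drug recovery with good lipid recovery will be classified as poor loading.

If poor loading is confirmed, we will substitute unsaturated DOPC for DSPC, since this application needs no rigid membrane. That should bring retention to about 60% with little effect on size or zeta potential. We will not try an anionic lipid as a remedy, because reversing charge does not restore loading.

The expected percentages are provisional and may not hold at our lipid ratios, so all curves will use each batch's measured content. Empty liposomes will be matched by lipid dose, and stored stocks will be reassayed.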